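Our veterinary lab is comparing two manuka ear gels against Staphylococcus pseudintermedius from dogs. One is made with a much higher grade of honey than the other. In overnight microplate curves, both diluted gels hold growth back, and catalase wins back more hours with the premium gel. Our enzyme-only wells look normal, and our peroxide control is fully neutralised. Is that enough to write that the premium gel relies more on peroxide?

Not yet. Higher-grade manuka contains more methylglyoxal (MGO), and catalase can shorten the lag that MGO causes by itself. Your gels could therefore differ in rescue without differing in peroxide. Your present controls contain no MGO, so they cannot tell you.

Get each gel's MGO content and prepare a matching mock, using artificial honey in the same base if possible. Test gels and mocks at identical dilutions, with and without catalase, for a full 24 hours. Endpoint density is a poor guide because delayed cultures usually catch up.

Score the time to 10% of the untreated maximum blank-corrected OD, and subtract the time for broth with the corresponding catalase treatment. Use only doses where the wells cross. For each product, subtracting the hours recovered in its mock from those recovered in the gel gives a rough lower estimate of peroxide delay. The gel's full recovery gives the upper one. Divide both by that gel's delay without catalase.

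If the two ranges overlap, don't rank the gels. The calculation is approximate and unvalidated, so confirm any difference by measuring peroxide production.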